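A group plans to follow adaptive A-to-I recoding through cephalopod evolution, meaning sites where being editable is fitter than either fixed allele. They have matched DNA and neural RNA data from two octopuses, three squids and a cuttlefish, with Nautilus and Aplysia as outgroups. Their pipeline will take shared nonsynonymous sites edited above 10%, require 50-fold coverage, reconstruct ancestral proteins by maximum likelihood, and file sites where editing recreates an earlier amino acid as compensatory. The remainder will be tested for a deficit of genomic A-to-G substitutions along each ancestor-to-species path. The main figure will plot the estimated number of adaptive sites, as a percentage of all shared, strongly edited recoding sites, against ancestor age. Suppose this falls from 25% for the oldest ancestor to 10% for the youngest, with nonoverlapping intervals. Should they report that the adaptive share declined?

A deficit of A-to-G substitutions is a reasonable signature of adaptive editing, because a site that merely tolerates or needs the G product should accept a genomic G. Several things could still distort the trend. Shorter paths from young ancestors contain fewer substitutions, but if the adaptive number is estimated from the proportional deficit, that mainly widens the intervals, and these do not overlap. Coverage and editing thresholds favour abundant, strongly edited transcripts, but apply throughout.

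Why, though, are the sites filed as compensatory spared that test? The label makes a prediction, namely that they should fix genomic G at least at the neutral rate. Ancestry cannot guarantee this, because an amino acid that once served alone may now be best made only part of the time. The pipeline nevertheless scores every restorative site as nonadaptive. A fall from 25% to 10% could thus reflect more adaptive sites being discarded at young ancestors, and the intervals would not reveal it.

Whether those sites actually resist G is beyond deduction and has to be learned from sequence comparisons. In coleoids they can appear to resist it much as other recoding sites do, but laboratories disagree over whether there is a deficit at all.

The group should withhold the claim and rerun every path with restorative sites included. Using weakly edited and synonymous sites as baselines, they should bound how many sites must prefer G if editability is worthless, then compare the substitutions this implies with those observed. Given the disagreement, they should check that the result survives changes in species sampling and in how ancestral editing is called. Any remaining trend should be described as a property of conserved sites, because preferential retention of useful editing could also enrich the oldest set.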